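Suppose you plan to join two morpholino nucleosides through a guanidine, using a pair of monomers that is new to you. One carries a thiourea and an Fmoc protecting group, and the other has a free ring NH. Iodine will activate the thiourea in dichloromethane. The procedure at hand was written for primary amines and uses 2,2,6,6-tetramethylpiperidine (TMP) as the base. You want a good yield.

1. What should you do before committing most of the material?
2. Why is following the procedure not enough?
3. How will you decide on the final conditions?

Answer 1. Run two small reactions, one with TMP and one with 10–20 equivalents of N-ethylmorpholine (NEM). Analyze both crude mixtures by liquid chromatography–mass spectrometry, comparing product peak areas against an internal standard.

Answer 2. TMP looks too bulky to react, but it has an NH that can compete for activated thiourea. When iodine couples Fmoc-protected morpholino thymidine thiourea to morpholino uridine in dichloromethane, TMP adducts are the major side products and lower the guanidine yield. In that reaction, a large excess of NEM, which has no NH, raises the yield and leaves Fmoc intact. Whether other monomer pairs behave alike is unsettled, but if yours does, TMP will waste your thiourea.

Answer 3. Look for the product at a neutral mass of thiourea + amine − 33.99 Da and the TMP adduct at thiourea + 107.16 Da. Fmoc loss subtracts 222.07 Da. If both reactions are poor with no adduct, check solubility, water and activation. Keep TMP if it gives a good yield with little adduct, and switch to NEM if that gives clearly more product.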